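Collagen repeats about every 67 nm, producing distinct X-ray scattering peaks. In muscle embedded in Technovit 9100 resin, these can be absent even though peaks from the contractile filaments survive. The loss is unexplained and hard to anticipate. Preservation therefore has to be verified for the particular feature being measured, against untreated material.

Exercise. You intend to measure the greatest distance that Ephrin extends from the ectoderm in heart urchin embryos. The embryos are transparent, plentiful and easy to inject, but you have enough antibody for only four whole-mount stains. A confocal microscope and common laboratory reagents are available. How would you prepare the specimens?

Solution. A distance in life must be inferred from preserved material, and preservation can shrink or remove the outermost structures. Here any fine projections are the feature at risk, as collagen's peaks were, and cell bodies supply the misleadingly healthy remainder. The distance would be underestimated. The analogy cannot select a fixative, however. That takes knowledge of related embryos.

In the sea urchin species where this is known, most Ephrin signal occupies basal cytonemes, threads up to 15 µm long. Methanol and formaldehyde in seawater or ordinary buffer lose them without spoiling ectodermal staining. PEM fixative retains them, making it the first candidate for heart urchins.

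Fix drained embryos for 20 minutes in at least 20 volumes of 4% formaldehyde in PEM (initially 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). Stain with phalloidin, and compare with seawater-fixed embryos and live ones expressing membrane GFP. Commit the antibody to the preparation whose projections best match those in life.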